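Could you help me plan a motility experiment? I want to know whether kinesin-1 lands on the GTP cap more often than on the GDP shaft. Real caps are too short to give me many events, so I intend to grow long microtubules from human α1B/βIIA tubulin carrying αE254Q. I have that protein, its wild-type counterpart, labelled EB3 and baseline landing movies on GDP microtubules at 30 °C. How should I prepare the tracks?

Purify αE254N too, and build your tracks mostly from it. Kinesin can sense lattice spacing, and pure Q probably reproduces only half the cap's expansion, besides growing too fast and curving. Pure N has its own faults, namely slow growth and patchy EB3 binding.

1. Begin with one part Q to four parts N, at 10 µM total with 1 mM GTP.
2. Retune for βIIA, since these proportions and behaviours come from βIII. Image seeded growth with 40 nM EB3 across 5–30% Q, including wild type and each mutant alone.
3. Fit speed against Q fraction with a saturating exponential. Take the blend that grows at wild-type speed and gives straight, uniformly bright tracks.
4. Challenge that choice by comparing nucleation, persistence length and protofilament number with wild type. Verify the polymer's composition by mass spectrometry against known mixtures.

Then count landings without EB3, which alters the lattice. Describe the tracks as an approximation of the cap, because even the βIII blend binds EB3 roughly three times more tightly than real ends do.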